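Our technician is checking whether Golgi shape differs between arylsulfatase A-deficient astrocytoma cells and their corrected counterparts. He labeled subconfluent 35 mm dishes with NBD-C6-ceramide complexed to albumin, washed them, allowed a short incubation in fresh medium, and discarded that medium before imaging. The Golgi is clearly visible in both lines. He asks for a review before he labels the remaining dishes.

His procedure is suitable. Albumin becomes a limitation when these cells must take up sulfatide for a sensitive turnover assay. That lipid is negatively charged and enters more efficiently with the cationic reagent FuGENE HD, probably because the two form complexes that bind the cell surface. In such an assay the chase medium must also be kept, since it holds most of the fluorescent breakdown products.

His probe, however, is ceramide, which is uncharged. The electrostatic reason for using a transfection reagent is absent, and no improvement should be assumed. Albumin is the standard carrier for this stain and already gives him a usable image. He is also measuring the shape of an organelle, so discarding the medium removes nothing that he needs.

He should label the remaining dishes with the same albumin complex, keeping probe concentration, temperature and timing equal between the lines. Exposures should be brief because NBD bleaches readily. He can then score Golgi shape on coded images taken with identical microscope settings.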